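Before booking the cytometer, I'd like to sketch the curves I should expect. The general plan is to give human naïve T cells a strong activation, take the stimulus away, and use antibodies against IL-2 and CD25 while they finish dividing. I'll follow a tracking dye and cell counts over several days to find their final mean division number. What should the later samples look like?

I should expect mean division number to climb and level off while survival falls. Blocked cells die partly from lack of IL-2 signal, so the samples that define my plateau may also be my thinnest.

I'll need two curves. Dividing the absolute live count in generation i by 2^i gives C_i. The survival curve is ΣC_i, and the division curve is Σ(i × C_i)/ΣC_i.

If I include 31.6 U/mL IL-2 with the blockers, the survival curve should finish higher while the division curve stays about where it was. That holds over four days following 42 hours of strong activation, most clearly for CD4+ cells, with 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab. Weaker stimulation or other antibodies would need checking first, so I'll stick to those conditions. Omitting IL-2 for fear of extra division would only lose cells I could keep.

I'll count supplemented, blockers-only, and plain-medium wells daily. If blockers alone leave enough cells for a clear plateau, I can skip the supplement in later runs. If they don't, I'll check that the means match and keep IL-2 in with the blockers.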